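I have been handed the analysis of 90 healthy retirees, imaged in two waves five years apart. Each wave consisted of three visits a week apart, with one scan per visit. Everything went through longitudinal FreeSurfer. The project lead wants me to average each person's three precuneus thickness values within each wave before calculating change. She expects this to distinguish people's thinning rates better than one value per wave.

Does averaging cost me any signal here? It does when different cortical regions are pooled. Each has its own true slope, so the whole-cortex mean loses slope variance along with error and ends up about as reliable as an ordinary region.

But these three values describe the same region within a fortnight. They share essentially the same true five-year change, so averaging leaves slope variance intact. They also come from separate days, so their errors should be largely independent. Her expectation is right, and I will go ahead.

I will average within each wave, express the difference as a percentage of thickness, and divide by the years elapsed.

Reliability is S/(S + E/T), where S is true slope variance, E is single-scan error variance, and T sums the squared deviations of scan times from their mean. One scan per wave gives T = 12.5, and three give about 37.5. The error term therefore falls to about a third while S stays put. The averaged values go into the analysis as requested.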